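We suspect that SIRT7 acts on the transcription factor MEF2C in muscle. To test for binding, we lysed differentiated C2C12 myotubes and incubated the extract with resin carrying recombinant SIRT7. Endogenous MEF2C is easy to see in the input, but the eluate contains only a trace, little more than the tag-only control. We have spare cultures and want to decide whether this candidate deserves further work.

Start from what each band measures. Let T be total MEF2C and f the fraction acylated at harvest. If the resin recovers a fraction a of acylated molecules and a fraction b of the others, then:

Input ∝ T

Bound ∝ T[fa + (1 − f)b]

Bound/input ∝ b + f(a − b)

Enzymes often prefer substrate to product, making a larger than b. If cellular sirtuins keep f near zero, recovery approaches b however strong the input looks. Better extraction raises only T, and inhibitor in the lysis buffer merely preserves f. You must raise f while the cells are alive.

Give myotubes 10 mM nicotinamide for 24 hours, alongside vehicle-treated dishes, and check viability. Lyse cold. Incubate 500 µg of each lysate with 30 µg bait, and separately with tag-only resin, overnight at 4°C without added NAD⁺. Wash five times. Divide each bound signal by its own input, because treatment can alter T.

Support for this approach is qualitative and narrow, so confirm by immunoprecipitation that MEF2C acylation rose. Improved capture suggests a substrate relationship, which only a direct deacylation assay can establish.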